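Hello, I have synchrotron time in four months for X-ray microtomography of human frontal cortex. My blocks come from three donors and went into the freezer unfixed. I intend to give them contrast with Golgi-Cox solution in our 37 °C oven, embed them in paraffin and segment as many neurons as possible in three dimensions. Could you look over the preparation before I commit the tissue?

Replace the oven with an ice-water bath. Thawed, unfixed brain breaks itself down rapidly when warm, probably ahead of the advancing stain, and no scanner can recover those cells. Warm staining risks losing most of the neurons you could have segmented and nearly all their spines.

Make up 1% each of mercuric chloride, potassium dichromate and potassium chromate, and cool it beforehand. Let the blocks soften only enough to cut 3 mm slices, then submerge them at once. Hold the closed jars in ice water, away from light, for 30 days, with fresh cold solution on days 1, 8, 15, 22 and 28. Then embed in paraffin.

Before travelling, inspect spines and branching in 100 µm sections of a spare slice. Confirm separately that the beamline resolves spines, and leave stained vessels out of your segmentation.

Expect somewhat shorter visible dendrites. Cold-stained frontal cortex can be imaged, but the size of the gain there is unknown, so run a warmer piece from the same block if long branches matter.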